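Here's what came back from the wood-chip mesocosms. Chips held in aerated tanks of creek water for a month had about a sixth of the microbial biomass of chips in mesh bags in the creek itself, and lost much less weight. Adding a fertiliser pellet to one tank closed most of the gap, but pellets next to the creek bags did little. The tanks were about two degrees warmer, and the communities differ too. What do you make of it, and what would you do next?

My reading is that the tanks ran out of nitrogen, phosphorus or both. Wood contains very little of either, so its decomposers draw them from the water. A tank holds a fixed stock, whereas the creek continually renews even a low concentration. That explains why fertiliser helped in the tank but did little in the creek, although the current may also have diluted the pellets' output.

Two degrees of warming should, if anything, speed decay, and the community differences could easily result from the nutrient shortage. Continued colonisation and better water movement may explain the remaining gap. Abrasion and invertebrates could also add to weight loss in the creek, but would hardly produce six times the biomass.

With only one fertilised tank, I would confirm it as follows:

1. Measure nitrate, ammonium and soluble reactive phosphorus in the creek and any remaining tank water. Then follow a freshly filled tank on days 0, 1, 3 and 7. Rapid depletion would be your quickest evidence.
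2. Run unamended, nitrogen, phosphorus and combined treatments with at least three tanks each. Use defined salts, starting around 1 mg N/L as sodium nitrate and 0.1 mg P/L as potassium phosphate, and top up according to measured uptake.
3. Add a treatment with continuously renewed creek water, starting at a few tank volumes daily and increasing until outlet nutrients approach inlet values. Run creek bags alongside.
4. Use the same pre-leached chips and fine mesh bags everywhere, and sample at two and four weeks for biomass and ash-free dry mass, since silt distorts weights. Include ergosterol if you can, because fungi do much of the work.

If nutrients stay available but the tanks still lag, add circulation pumps and some creek-conditioned chips. For mesocosms meant to mimic the creek, I would adopt flow-through, or fewer chips with frequent water changes. Fertiliser is fine if you simply need colonised wood, but it may select a different community.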